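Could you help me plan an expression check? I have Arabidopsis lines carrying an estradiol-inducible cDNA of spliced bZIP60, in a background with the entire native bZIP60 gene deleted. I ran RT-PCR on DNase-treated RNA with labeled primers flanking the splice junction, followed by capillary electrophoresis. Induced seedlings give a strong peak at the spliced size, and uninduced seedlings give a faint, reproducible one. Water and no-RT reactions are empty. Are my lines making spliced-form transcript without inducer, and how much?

Peaks like these arise when reverse transcriptase copies RNA into cDNA, PCR amplifies the stretch between the primers, and the capillary sorts the labeled products by length. Within the linear range, peak area tracks the amount of starting transcript.

A faint spliced-size peak is suspect when the reaction contains unspliced bZIP60, because PCR across its double hairpin can produce a shortened product. In such plants, you would subtract the signal given by genomic DNA. Your plants, however, lack the native gene, and the transgene already lacks the excised segment. There is no unspliced template to cause that error, so you can read the peak in the ordinary way, as leaky expression. Do not subtract a genomic DNA signal, since DNA from these lines would give a true product from the transgene.

I would proceed as follows.

1. Prepare RNA from at least three independent batches of each line, with and without estradiol, and reverse transcribe equal amounts.

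2. Keep the water and no-RT controls. They test the relevant risks here, which are contamination and leftover transgene DNA. Include the untransformed deletion line to confirm primer specificity.

3. Run a cDNA dilution series and choose inputs at which peak area is proportional to template. The induced samples will probably need more dilution.

4. Multiply each area by its dilution factor and divide by the corresponding value for a stable reference transcript, also measured in its linear range.

5. Calculate leakiness as 100 × the normalized uninduced signal / the normalized induced signal, and report the mean and spread for each line.

If the controls stay empty, you can conclude that the lines express the transcript without inducer. This says nothing about IRE1 activity, because the construct needs no splicing. Choose the line that combines low leakiness with strong induction.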